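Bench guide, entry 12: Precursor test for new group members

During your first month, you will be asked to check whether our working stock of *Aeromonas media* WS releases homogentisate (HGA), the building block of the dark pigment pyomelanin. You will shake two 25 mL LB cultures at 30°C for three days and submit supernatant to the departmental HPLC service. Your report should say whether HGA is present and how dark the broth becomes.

1. Inoculate at an hour when you can return the next day. Grown like this, WS has its greatest HGA level at about 24 h and none detectable by 48 h, though it keeps browning until 72 h.
2. Sample at 24 h, even if the colour is slight. Twelve hours earlier or later the signal is weak, and fully dark broth gives a negative that wrongly suggests another pigment.
3. Centrifuge at 16,000 × g for 10 min to remove the cells.
4. Add 100 µL of glacial acetic acid per mL straight away, centrifuge again and freeze at −20°C. This preserves the sample while it waits for the instrument.
5. Submit an HGA standard and a portion spiked with HGA before preparation. The standard locates the peak, and the spike shows whether handling lost the compound.
6. Read fresh supernatant at 400 nm at 72 h, because the pigment is then fully developed. Report this value for darkness, and use the 24 h sample to answer the HGA question.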